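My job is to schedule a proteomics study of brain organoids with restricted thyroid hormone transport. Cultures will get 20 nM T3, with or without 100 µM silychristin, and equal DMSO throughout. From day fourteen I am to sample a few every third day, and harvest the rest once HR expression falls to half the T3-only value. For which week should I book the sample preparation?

Weeks of solvent exposure might worry people, but DMSO is matched across the arms. The weak point in my calendar is its trigger, which waits for a presumed consequence of inhibition. If tissue under long treatment doesn't produce that consequence, the signal to proceed never comes, however well the target is blocked.

That could easily happen with HR. After two to three weeks, silychristin plus T3 can leave it higher than T3 alone, just as deiodinase inhibition does. I couldn't have deduced this, and its cause isn't known. I would keep postponing the harvest and using up properly inhibited organoids.

I'll book a fixed harvest at the end of week three and qualify the cultures by their hormone consumption, with no requirement that HR fall. On day eighteen I'll change the medium completely, including in organoid-free T3 wells, and sample it 48 hours later. Relative to those wells, I expect about 80% of the T3 to vanish without inhibitor and roughly half as much with it, though a pilot must set our line's cutoff. Size and apoptosis checks will guard against mistaking tissue loss for blockade. I'll also request 3,3′-T2 and 3′-T1, with 30 µM iopanoic acid plus T3 as the deiodinase reference. Batches go forward if depletion falls while their metabolite balance stays near that of T3 alone.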